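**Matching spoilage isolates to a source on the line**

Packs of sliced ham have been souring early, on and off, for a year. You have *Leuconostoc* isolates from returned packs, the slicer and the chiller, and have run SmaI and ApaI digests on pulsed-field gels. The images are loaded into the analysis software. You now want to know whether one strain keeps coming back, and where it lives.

**Check first.** Count the isolates with readable patterns for each enzyme. A whole clone can resist one enzyme, so a comparison requiring both may omit the very strain spoiling the ham. This happens with ApaI in *Listeria innocua*. Whether it affects your *Leuconostoc* needs checking.

**Action.**

1. If one enzyme leaves gaps, cluster all isolates readable with the other.
2. Repeat each failed digest once from a fresh plug, beside a strain that enzyme is known to cut. An uncut control means the run needs fixing. Failure with both enzymes points to the plug.
3. If the control cuts and the plug again digests with only one enzyme, keep the isolate. Its type is the readable pattern plus "non-typeable" for the other enzyme.
4. Sequence representatives from packs and equipment before naming a source, since shared failure does not establish identity.

**Verify.** Tabulate failures by pattern and by run. Those following a pattern across runs suggest a strain property. If both enzymes cut everything, use ordinary combined types.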